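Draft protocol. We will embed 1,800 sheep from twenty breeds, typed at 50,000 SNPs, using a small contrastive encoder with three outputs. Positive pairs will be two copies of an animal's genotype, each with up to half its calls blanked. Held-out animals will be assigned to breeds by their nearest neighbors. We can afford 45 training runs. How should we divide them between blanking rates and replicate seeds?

Comments. In every proposed run, the two copies differ only in ways that announce themselves. Whatever is visible in both agrees exactly. A network asked to match such copies can probably succeed by recognizing individual quirks, without learning what makes different individuals alike.

Here each sheep's surviving calls would be its signature, and new animals could be placed poorly at every rate. Replication would then give you a precise estimate for a weak method. With distinct dog breeds, masking alone gives about four times the held-out error of unflagged allele changes, and heavier masking doesn't help. For sheep this is a suspicion, which your budget can test. Plan on allele flipping as the main augmentation, with masking as a supplement.

1. For each view in each batch, draw separate flipping and masking rates uniformly between about zero and their maxima.
2. Flip markers at the drawn rate, turning 0 or 2 into 1, and 1 into 0 or 2 with equal chance. Mask afterward.
3. Cross maxima of 0, 0.5 and 0.99 for the two operations, with five seeds each, making 45 runs.
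4. Score held-out sheep by their three nearest training neighbors. Keep both maxima at 0.99 unless another setting wins by clearly more than a point.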